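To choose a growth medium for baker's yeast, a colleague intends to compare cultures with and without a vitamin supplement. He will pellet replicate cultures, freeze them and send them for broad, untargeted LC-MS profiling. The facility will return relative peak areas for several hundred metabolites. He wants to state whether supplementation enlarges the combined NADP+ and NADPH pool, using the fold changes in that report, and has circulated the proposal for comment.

Those peak areas come at the end of harvesting, extraction, ionization and normalization, and replicates share any bias in those steps. An untargeted workflow can reverse the apparent direction of an NADP pool change. This is known from one unexplained case in cultured cancer cells, and whether yeast is affected is something he needs to check.

The review therefore asks for fresh cultures in both media, since stored extracts retain any earlier damage. He should combine rapid quenching with cold extraction, promptly neutralizing any acidic extract because acid degrades NADPH. He should then quantify NADP+ and NADPH separately by targeted LC-MS with calibration curves, sum them, and compare both assays per cell.

A procedure for adherent mammalian cells cannot be assumed to suit yeast. Spiking both groups with each form at extraction will test recovery, though not harvest effects.

He can report a direction shared by both assays. If they conflict, he should give the targeted result and disclose the conflict, or claim no direction if unequal recovery could account for that result.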